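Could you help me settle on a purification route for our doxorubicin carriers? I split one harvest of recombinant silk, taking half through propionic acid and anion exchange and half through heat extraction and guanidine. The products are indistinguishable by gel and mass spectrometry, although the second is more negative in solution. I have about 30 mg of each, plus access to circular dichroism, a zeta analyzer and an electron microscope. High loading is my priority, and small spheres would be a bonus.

The customary choice is the more negative soluble protein, but that assumes the ranking survives sphere formation, and it can flip. Without a guanidine step, acid-purified silk can give spheres about twice as negative that take up over one and a half times as much doxorubicin. Base your decision mainly on steps 3 and 4.

1. Record circular dichroism spectra with both stocks at about 1 mg/ml, since dilution increases disorder. Extra beta-sheet in the acid stock may hinder packing, although nonprotein contaminants could also be responsible. Do this first, because finished spheres can have similar beta-sheet contents.

2. Working side by side at equal concentrations, mix one volume of silk with ten volumes of 2 M potassium phosphate at pH 8, then wash. More dilute silk gives smaller spheres, but do not count on it to equalize charge.

3. Determine each suspension's zeta potential in 10 mM NaCl and image the particles. Treat the more negative, porous ones as your provisional favorite.

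4. Incubate 1 mg of spheres overnight in 1 ml of aqueous doxorubicin at 25 µg/ml, with parallel tubes of net-neutral rhodamine B. Pellet them and calculate loading = (initial concentration − supernatant concentration) × volume / sphere mass. An advantage for doxorubicin alone suggests electrostatic binding rather than just more surface.

5. If the acid stock wins, use it untreated and accept spheres perhaps half again as large. Should size become more important, precipitate it with 20% ammonium sulfate, dissolve the pellet in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris at pH 7.5. Stocks treated this way should give spheres of similar size and appearance. Repeat steps 3 and 4, because charge and loading have not been shown to converge.

The expected gain rests on limited evidence, so confirm it with another harvest. Measure release separately before committing.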